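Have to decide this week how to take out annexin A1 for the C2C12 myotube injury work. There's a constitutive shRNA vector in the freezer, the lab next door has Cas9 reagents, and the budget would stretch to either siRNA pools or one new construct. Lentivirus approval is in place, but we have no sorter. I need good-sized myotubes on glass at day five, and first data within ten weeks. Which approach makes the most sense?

I'd use siRNA pools after fusion has begun, because annexin A1 contributes to myoblast fusion and earlier loss could leave you with small myotubes.

- Transfect around differentiation day two with 25 to 50 nM siRNA and RNAiMAX, alongside a nontargeting pool.
- At day five, blot for depletion and check myotube width. If too much protein remains, transfect on both days two and three.
- Coat the glass with laminin or Matrigel to limit detachment, and confirm any phenotype with two individual siRNAs.

If depletion is still poor by week three, inducible lentiviral shRNA with puromycin selection is the fallback, funds permitting. Your constitutive vector and an antibiotic-selected Cas9 pool both risk impairing fusion, though Cas9 is worth trying if you need complete loss.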